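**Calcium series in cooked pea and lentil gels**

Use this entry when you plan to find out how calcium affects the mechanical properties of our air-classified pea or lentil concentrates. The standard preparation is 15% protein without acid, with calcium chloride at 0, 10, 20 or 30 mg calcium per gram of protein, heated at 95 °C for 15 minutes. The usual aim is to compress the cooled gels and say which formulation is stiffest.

1. Prepare replicate portions of every formulation from one batch, and heat them alike. This keeps batch variation out of the calcium comparison.
2. Compress equal-sized pieces and enter the result as hardness. The test imposes a large deformation, under which voids concentrate stress.
3. Measure the storage modulus, G′, on matching gels, staying within the linear strain range at 1 rad/s. This step matters most. In these gels calcium lowers hardness without a clear change in G′, so compression alone gives a misleading stiffness ranking.
4. Cut a spare gel of each kind and photograph the surface, to record voids that neither number shows. They may reflect trapped air or a porous, brittle network. The picture cannot tell you which, so retain soft specimens in the data.
5. Compare each calcium level with the plain gel on both measures. Lower hardness with equal or higher G′ means that hardness is not following stiffness.
6. Report any softening as reduced hardness, attach the photographs, and rank stiffness by G′.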